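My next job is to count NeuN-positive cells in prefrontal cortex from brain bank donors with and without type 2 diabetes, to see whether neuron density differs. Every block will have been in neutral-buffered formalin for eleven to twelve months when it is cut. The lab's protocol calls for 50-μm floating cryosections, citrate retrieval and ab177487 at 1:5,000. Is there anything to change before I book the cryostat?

Banked cortex and ab177487 together make me pause. That antibody shows almost no neurons once prefrontal tissue has sat in formalin for five years or longer, and the blank can be mistaken for cell loss. For such material I would start with mouse ab104224 and, because labs get differing results, check the longest-fixed blocks against briefly fixed ones.

These blocks, however, will have had a year at most. At that duration ab177487 stains neurons strongly with the very retrieval and dilution we use. The diabetic and comparison donors also fall within a month of each other, so fixation is already matched. A new primary would mean another secondary and more setup, with no problem to solve.

I'll include our normal positive and no-primary controls and spread both groups across the staining runs. If a briefly fixed positive control comes up blank, I'll go through the reagents as I would on any other day.

I'm keeping ab177487 at 1:5,000 and booking the cryostat.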